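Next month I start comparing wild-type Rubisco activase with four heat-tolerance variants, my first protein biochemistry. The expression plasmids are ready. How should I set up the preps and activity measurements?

Purify wild type alongside the variants, ideally twice independently. Start with 1 L BL21(DE3) cultures, induced overnight at 18 °C with 0.4 mM IPTG. Assuming His tags, use nickel then gel filtration in cold 50 mM HEPES pH 7.5, 150 mM KCl, 5 mM MgCl₂, 10% glycerol, 0.5 mM TCEP and 0.2 mM ATP for stability. Quantify by Bradford, since ATP absorbs UV, and freeze single-use aliquots.

Measure NADH-coupled ATPase at 25 °C with 2 mM ATP and 2 µM activase, matching concentrations because assembly affects activity. Then heat aliquots for ten minutes at 30 to 50 °C and find where half the activity survives.

Confirm by reactivating RuBP-inhibited Rubisco, preferably from the same species, because ATPase and reactivation can diverge. Practise everything on wild type first.

Purification nucleotide may affect variants unequally. If one purifies poorly or seems inactive, remake it and wild type with no nucleotide and with 1 mM ADP throughout, removing free ADP before assaying.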